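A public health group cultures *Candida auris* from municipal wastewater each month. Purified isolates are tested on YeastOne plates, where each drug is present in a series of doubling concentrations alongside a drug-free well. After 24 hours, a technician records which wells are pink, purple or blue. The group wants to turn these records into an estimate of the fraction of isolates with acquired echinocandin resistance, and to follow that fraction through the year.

Begin with what produces the color. Dye conversion depends roughly on the number of cells multiplied by their metabolic activity, accumulated over time. Once enough dye is converted, the well looks pink, and further growth changes little.

It follows that a small, inhibited population can look as pink as a large one. Wild-type *C. auris* sometimes does this at every caspofungin concentration. Counting such rows as resistant adds wild types to the mutants and inflates the estimate.

The missing quantity is growth, so observe it directly with a magnifying mirror. For an all-pink caspofungin row, the MIC is the lowest concentration at which growth divided by control growth is about 0.5 or less. It is off-scale only if none qualifies. Otherwise, use the first purple or blue well.

Micafungin and anidulafungin supply the cross-check. Read them by color, which misses less resistance, and sequence *FKS1* when either exceeds 0.25 mg/L. Base the trend on confirmed isolates.

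This off-label approach has little validation, so first test it against sequenced local isolates and reference microdilution.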